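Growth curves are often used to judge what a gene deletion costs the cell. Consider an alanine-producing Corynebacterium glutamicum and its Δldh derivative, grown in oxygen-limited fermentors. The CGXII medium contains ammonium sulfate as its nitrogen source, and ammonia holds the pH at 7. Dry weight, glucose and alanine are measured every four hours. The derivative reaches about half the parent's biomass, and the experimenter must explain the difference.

Before attributing this gap to lost NAD+ regeneration, grow both strains in replicate with and without 5 g/L filter-sterilised urea. Fermentor recipes often omit it, yet it can restore Δldh growth to about the parental level. A strain making less acid draws less ammonia, and urea supplies both nitrogen and CO2, although the mechanism is unproven. The evidence comes from another product, so check that growth and glucose uptake recover here. Meanwhile, shortlist by alanine titre divided by dry biomass at a common time, because the weaker grower may win in fed-batch.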